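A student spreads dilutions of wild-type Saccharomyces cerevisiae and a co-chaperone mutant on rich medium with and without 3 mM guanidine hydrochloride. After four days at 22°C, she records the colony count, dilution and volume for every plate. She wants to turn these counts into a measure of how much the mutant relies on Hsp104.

The usual approach assigns every colony lost on guanidine to Hsp104 inhibition. It assumes the drug is otherwise harmless, which is nearly true at 30°C but fails at 22°C, where 3 mM can suppress wild-type colonies.

Plating volume V of a culture with viable density C, diluted to fraction f, gives an expected count N = C × V × f × p. Here p is the probability of forming a visible colony, which depends on strain, dose, temperature, crowding and time. For one culture, C cancels, leaving relative plating efficiency:

E = [N/(Vf)] with drug ÷ [N/(Vf)] without.

Since wild type also suffers, mutant-specific sensitivity requires R = E(mutant)/E(wild type), under matched conditions. As the denominator approaches zero, R becomes meaningless.

She must therefore move to 30°C or titrate at 22°C, plating dilutions on 0, 0.5, 1, 2 and 3 mM and recounting later to detect delay. Existing observations are too qualitative to predict p. She should take the highest dose reliably yielding colonies and confirm that it cures a prion reporter. Even then, R below one implicates Hsp104 only if deleting HSP104 reproduces the defect without drug.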